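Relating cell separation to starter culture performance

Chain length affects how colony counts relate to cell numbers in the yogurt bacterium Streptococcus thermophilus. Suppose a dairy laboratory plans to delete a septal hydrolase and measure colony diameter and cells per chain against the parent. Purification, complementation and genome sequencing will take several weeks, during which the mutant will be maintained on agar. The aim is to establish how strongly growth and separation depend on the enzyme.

Most people would measure whichever plate is current once verification ends. Yet in Campylobacter jejuni lacking the amidase AmiA, plate passage improves growth and removes the longest chains without any suppressor appearing in sequencing. The evidence is qualitative observation of one strain, so assume neither drift nor stability in Streptococcus.

Record every transfer. Measure the earliest isolates while verification proceeds, then repeat after five passages on plates of equal age. The dairy laboratory should estimate the enzyme's contribution from the earliest isolates and print their descendants' values in the adjoining column.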